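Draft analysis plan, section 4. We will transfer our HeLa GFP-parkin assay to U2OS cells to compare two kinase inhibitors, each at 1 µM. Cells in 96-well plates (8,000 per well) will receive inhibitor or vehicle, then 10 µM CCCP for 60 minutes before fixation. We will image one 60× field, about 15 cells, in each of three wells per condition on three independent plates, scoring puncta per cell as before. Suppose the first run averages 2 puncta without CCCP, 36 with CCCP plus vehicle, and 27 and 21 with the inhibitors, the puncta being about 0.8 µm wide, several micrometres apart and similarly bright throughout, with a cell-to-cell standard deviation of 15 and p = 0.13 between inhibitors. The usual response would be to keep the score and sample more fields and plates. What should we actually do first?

Before you spend more microscope time, the thing to settle is whether fewer puncta really means less parkin recruitment. Damaged mitochondria can cluster around the nucleus, so a stronger response can yield fewer, larger objects, and more sampling would then sharpen a wrong ranking. But your puncta are about 0.8 µm wide, several micrometres apart and similarly bright throughout. Merging should produce larger or brighter objects, and that spacing is comfortably resolved at 60×, so the comparison that would expose the problem is already in hand.

Similar brightness also argues against one inhibitor merely dimming puncta below your detection threshold. A failed transfer to U2OS looks unlikely when CCCP takes the count from 2 to 36, and both inhibitor means sit well inside that range, away from floor and ceiling. Cell size and parkin expression could affect counts, but with the same cell population and a short treatment, they are more likely to add scatter than to favour one compound.

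That leaves sampling. You have about 135 cells per condition, and if they were independent, the standard error of the difference would be 15 times the square root of 2/135, or about 1.8 puncta. A difference of 6 would then give p near 0.001. Your 0.13 is therefore more consistent with a test across wells or plates, with few replicates and possibly appreciable variation among them. It does not show that the inhibitors are equivalent, and extra cells alone may not resolve it. More fields will cheaply steady each well mean, while more plates supply the independent replication.

I am fairly confident that the usual response is right here. Keep the score, image about four fields per well, and use the spread of the three within-plate differences to fix the number of new plates in advance. Then run them and compare the inhibitors paired by plate.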